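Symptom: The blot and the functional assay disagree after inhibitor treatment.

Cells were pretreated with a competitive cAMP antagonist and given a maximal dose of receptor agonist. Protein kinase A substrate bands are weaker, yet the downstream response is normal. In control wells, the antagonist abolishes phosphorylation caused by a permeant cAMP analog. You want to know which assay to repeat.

Both assays may be correct. Partial loss of receptor-evoked bands is expected, because a blot combines many kinase pools and the response may need only one small, saturated pool. Repeating the same dose will not resolve this. Match agonist and analog for phosphorylation, then score each as 1 − (inhibited increase above basal)/(control increase above basal). Run full agonist curves for both readouts, looking for a functional shift of a few fold with an unchanged maximum. That size comes from one cell type, and responses with little reserve may follow the bands.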